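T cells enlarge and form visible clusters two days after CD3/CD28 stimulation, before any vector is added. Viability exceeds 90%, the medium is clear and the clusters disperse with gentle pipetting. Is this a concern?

No, this is what well-activated T cells look like. They enlarge into blasts and upregulate adhesion molecules, so clusters that break up easily are expected at day two. With clear medium and viability above 90%, you can go ahead.

Now is a good time to transduce. Lentivirus is usually added 24 to 48 hours after stimulation, and gammaretrovirus at 48 to 72 hours, typically on RetroNectin, because it needs dividing cells. Resuspend gently before counting, since clumps will throw off your MOI, and don't worry if numbers haven't risen yet, as expansion usually takes off around day three or four. Keep an untransduced well for gating and functional controls.

Afterward, hold the cells at about 0.5 to 1 million per mL, feeding every two to three days with your usual cytokines, such as IL-2 at 50 to 100 IU/mL. There's no need to disperse the clusters between feeds.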